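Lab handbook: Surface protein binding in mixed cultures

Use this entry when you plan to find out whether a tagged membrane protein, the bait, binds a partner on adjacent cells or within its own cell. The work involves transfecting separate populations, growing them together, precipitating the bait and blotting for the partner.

1. Beside the bait-only mix, run one whose bait cells also express partner. Overexpressed β8 integrin in HEK-293T cells needs this to recover detectable neighbouring Nrp1, although that lone example rests on unquantified blots.
2. Give neighbours a distinguishable partner, such as another species' version, and blot specifically for it to identify its source.
3. Include empty-vector neighbours to catch misleading antibody signal.
4. Precipitate from combined, separately prepared lysates to catch binding after lysis.
5. Never conclude same-cell binding from the bait-only blank alone. Report evidence for intercellular binding when either mix gives a band that its controls lack.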